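A gene delivery vector's job is to enter cells. Vectors coated with the BaEV envelope can use two receptors, but doses measured on ordinary cells mostly reflect the better one. They greatly overpredict delivery to human cells carrying only the other.

Similarly, macaques often reject HIV antibodies supplied by gene therapy, possibly because those antibodies are heavily mutated. That experience can overstate the risk for a simple mouse and macaque hybrid, which can work for months. Both expectations carry their source's peculiarities into new territory.

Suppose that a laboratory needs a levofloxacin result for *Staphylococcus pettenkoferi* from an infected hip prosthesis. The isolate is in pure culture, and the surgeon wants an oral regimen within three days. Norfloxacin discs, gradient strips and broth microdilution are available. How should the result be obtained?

The quickest option, inferring levofloxacin activity from a norfloxacin zone of at least 17 mm, also borrows a number, and borrowed numbers make newcomers resemble the originals. Here the originals are familiar staphylococci, and the difference is probably zone size. This species typically gives about 36 mm, so resistant isolates can shrink to 22–25 mm and still pass, inviting ineffective treatment.

A passing zone well below the usual size therefore needs a levofloxacin minimum inhibitory concentration (MIC). Roughly 30 mm is a cautious, unvalidated trigger. For this bone infection, measure the MIC whatever the zone, and report values above 1 mg/L as resistant.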